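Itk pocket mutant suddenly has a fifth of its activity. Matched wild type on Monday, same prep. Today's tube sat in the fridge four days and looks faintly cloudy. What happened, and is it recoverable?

It has most likely aggregated in the fridge, as pocket mutants are often less stable. The precipitated protein is unlikely to recover, but what remains soluble may be usable.

1. Spin at about 16,000 g for 10 minutes at 4 °C, remeasure the supernatant's concentration, and assay beside wild type. Normal specific activity means you only lost material.
2. If it is still low, try 2 mM fresh DTT for 30 minutes on ice in case of oxidation, and run a gel for proteolysis.
3. If that fails, or you see degradation or microbial growth, use a frozen aliquot or make more.

Monday's result is probably the true activity, but confirm it with fresh protein. Next time, snap-freeze single-use aliquots with 10% glycerol on purification day and store at −80 °C.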